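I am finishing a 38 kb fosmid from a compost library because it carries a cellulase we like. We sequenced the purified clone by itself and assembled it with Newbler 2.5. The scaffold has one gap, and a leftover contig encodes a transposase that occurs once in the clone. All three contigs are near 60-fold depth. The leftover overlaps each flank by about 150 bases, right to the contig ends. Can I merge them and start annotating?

Yes, a standard overlap merge is appropriate. Transposase contigs need extra care when reads from several copies have been assembled together. The resulting contig can terminate in sequence from beside one copy, and that terminus must be trimmed when the contig is used at the others. Your clone was sequenced alone and contains the element once, so there is no second locus to contribute such sequence. The even depth and complete overlaps fit that picture.

Orient the three contigs, align the two overlaps, and write out a consensus containing each shared stretch once. The final length should equal the sum of the contig lengths minus the two overlaps, or about 300 bases less than their total. You have no reason to relax the matching rule or cut back any ends.

Then map your reads to the merged insert. Confirm that they cross both junctions at ordinary depth and that the added sequence fits the scaffold's gap estimate. If so, go ahead and annotate the cellulase and its neighbours.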